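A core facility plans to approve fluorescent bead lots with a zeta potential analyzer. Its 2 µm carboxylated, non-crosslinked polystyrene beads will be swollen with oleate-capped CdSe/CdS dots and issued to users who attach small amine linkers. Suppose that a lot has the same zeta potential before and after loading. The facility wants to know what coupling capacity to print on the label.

**1. Can the label carry the capacity of the starting beads?**

No. Swelling puts these dots at the surface and removes about two-thirds of the small-amine capacity. Zeta potential reflects the particle's electrical behavior in suspension and can hold steady through such a loss. Adding a conductometric titration would not help, because the titrated total increases on loading. It exceeds capacity about threefold before loading and about tenfold afterwards. Obstruction of carboxyls by dots is one possible explanation, though it has not been demonstrated.

**2. How should the facility obtain the number?**

It should bind a reporter to the loaded lot, release it and measure it in solution, away from the scattering beads and absorbing dots.

First, activate 5 mg of beads for 1 hour with excess EDC/sulfo-NHS in MES at pH 5. Next, react them overnight in phosphate at pH 8 with 0.2 µmol of N-APPA, an amine with a pyridyl disulfide group. Wash away free reporter, then cleave with 4 mM TCEP for 45 minutes. Pellet the beads and read the released 2-thiopyridone in the supernatant at 343 nm against a reagent blank.

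With ε = 8,000 M⁻¹cm⁻¹ and a 1 cm path, capacity in nmol/mg equals 125 times the absorbance times the release volume in mL, divided by the bead mass in mg.

**3. If the absorbance were 0.60 in 1.0 mL, what should the label say?**

The result would be 125 × 0.60 × 1.0/5 = 15 nmol/mg. This is below the 40 nmol/mg ceiling set by the reporter supplied, but saturation still needs confirming with a larger dose. If the value climbs, keep increasing the dose until it levels off. If it holds, print "small-amine capacity 15 nmol/mg, measured with N-APPA after loading," and require the same assay for every lot.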